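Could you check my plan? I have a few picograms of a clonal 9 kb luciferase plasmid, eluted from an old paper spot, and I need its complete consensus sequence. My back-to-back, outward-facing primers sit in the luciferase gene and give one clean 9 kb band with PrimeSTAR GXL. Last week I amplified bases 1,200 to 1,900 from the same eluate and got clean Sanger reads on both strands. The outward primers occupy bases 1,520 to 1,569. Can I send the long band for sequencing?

Yes, go ahead with the band you have.

Back-to-back primers cause trouble when their product is your only evidence for the roughly 50 bases beneath them, because oligo sequence replaces the template there. In that case you would use inward-facing primers spanning about 130 bp. With GXL, these give both the short amplicon and a full-circle product containing internal copies of the two binding sites.

Your binding sites, however, lie well inside a stretch that you have already read from the same eluate using different primers. You need only the consensus of a clonal plasmid, so those Sanger reads supply everything the long product hides.

1. Purify and sequence the 9 kb band.
2. Assemble the reads de novo and trim the primer sequence from both ends.
3. Close the circle with the Sanger sequence, checking that it agrees with the assembly on either side of the gap.
4. Map the reads back and inspect any abrupt changes in depth away from the product ends for deletions.

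You do not need new primers.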